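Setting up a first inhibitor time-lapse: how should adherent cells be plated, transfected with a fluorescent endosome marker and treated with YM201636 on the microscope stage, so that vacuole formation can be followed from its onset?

Add the drug during acquisition, after recording a baseline, because endosomes can start swelling within minutes.

1. Seed glass-bottomed 35 mm dishes two days ahead, aiming for 60% confluence at imaging.
2. The next day, transfect about 0.5 µg of GFP-Rab5 (early endosomes) or LAMP1-GFP (late endosomes and lysosomes).
3. On imaging day, wash at least three times with warm complete medium, since leftover transfection reagent can precipitate YM201636 and lower the dose. Change to 1 mL of imaging medium and equilibrate on stage for 30 minutes at 37°C, with CO2 or HEPES.
4. Choose dim cells, since overexpression can enlarge endosomes, and record ten minutes of baseline with focus lock and low illumination.
5. Gently add 1 mL of fresh, warm medium containing 1.6 µM YM201636, giving 800 nM.
6. Capture fluorescence and transmitted light every 30 to 60 seconds for two hours.

Wash and image a matched DMSO dish identically to check for phototoxicity.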